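An airway physiologist would expect that blocking bicarbonate uptake with S0859 simply lowers the current across cultured cells. In fact the current briefly climbs first, probably as other chloride channels open. The general point I take is that a working inhibitor can obscure its own action by provoking an opposing one.

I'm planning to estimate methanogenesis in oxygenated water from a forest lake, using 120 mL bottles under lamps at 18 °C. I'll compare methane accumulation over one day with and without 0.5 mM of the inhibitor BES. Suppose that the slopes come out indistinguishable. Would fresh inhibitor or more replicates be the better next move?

I too would be judging a block from a net signal, in which opposite responses cancel however precisely I measure. Methane accumulation is my current, methanogenesis my bicarbonate uptake, and any other stimulated source my chloride channels. I could declare active methanogens unimportant.

BES does sometimes increase methane production in oxygenated lake water, even many-fold with no methanogen activity detectable. Cancellation is an inference from that, but neither fresh stock nor tighter errors would exclude it. The airway worker can wait for a plateau, whereas I have no assurance that this stimulation fades.

My next move should be a different measurement. I'll save filters from unamended bottles at both ends of the incubation and assay genes and transcripts of mcrA, the methanogen marker. Absence at adequate sensitivity would support a small role. If transcripts appear, I'll report the contribution as unresolved despite the equal slopes.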